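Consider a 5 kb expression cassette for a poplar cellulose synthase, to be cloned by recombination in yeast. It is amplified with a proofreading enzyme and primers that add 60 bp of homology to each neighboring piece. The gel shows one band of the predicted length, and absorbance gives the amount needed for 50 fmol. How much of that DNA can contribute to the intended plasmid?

Let N be the amount added and f the fraction with usable overlaps at both ends. Both junctions must form, so the useful amount is N × f.

Absorbance estimates N. The gel measures length, which changes by only 60/5000, or about 1%, when an overlap is absent. Polymerase fidelity describes copying errors. None of these determines f, which can be low for long products. Nor does colony growth, since the vector can close without the insert.

We therefore need a signal that depends on the termini. Tailed primers anneal further in and recreate the overlaps, giving product even when f is zero. Primers matching only the outermost 20 bases need those bases to be present.

Hence, re-amplify each purified, diluted fragment with such primers, including a blank and, if available, a correct plasmid. If the plasmid amplifies and the fragment fails, switch polymerase, even to a somewhat less accurate one, and retest. Passing does not imply that f is near one. Direct evidence for truncation is lacking, so confirm assembly by junction PCR.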